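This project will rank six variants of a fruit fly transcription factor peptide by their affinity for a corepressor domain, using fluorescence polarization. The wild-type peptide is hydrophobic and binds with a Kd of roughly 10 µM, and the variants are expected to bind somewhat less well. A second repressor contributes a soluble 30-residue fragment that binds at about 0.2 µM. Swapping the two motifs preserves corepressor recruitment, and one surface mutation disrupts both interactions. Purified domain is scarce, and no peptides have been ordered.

The second repressor's fragment will carry the dye, with its established boundaries retained. The wild type and all variants will remain unlabeled. Labeling them would require large amounts of protein to detect their weak binding and could make them insoluble. The motif swap and mutation suggest that the tighter fragment can report on their site.

We will first verify tracer solubility, since its tolerance of a dye is untested, and measure its Kd by protein titration. Total protein will then equal Kd × f/(1 − f) + f × L, with fraction bound f = 0.5 and total tracer L = 20 nM. An unchanged Kd would call for 0.21 µM.

Wild-type peptide will be titrated to about 200 µM, if soluble. Analysis will proceed only if polarization falls sigmoidally toward the free-tracer value. Variants will be ranked by inhibition constants fitted to the full competitive equilibrium, because IC50 values overstate those constants. Poorly defined curves will yield only limits. Calorimetry on selected peptides will check the ranking. Displacement will be interpreted as mutually exclusive binding, without assuming identical contacts.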